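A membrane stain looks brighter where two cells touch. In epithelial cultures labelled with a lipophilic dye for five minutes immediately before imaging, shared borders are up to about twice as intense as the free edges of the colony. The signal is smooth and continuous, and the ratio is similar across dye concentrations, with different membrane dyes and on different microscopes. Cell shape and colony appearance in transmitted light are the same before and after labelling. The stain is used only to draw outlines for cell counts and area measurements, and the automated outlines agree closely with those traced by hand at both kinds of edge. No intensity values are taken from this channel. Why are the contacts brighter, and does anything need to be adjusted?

The contacts are brighter because they contain two plasma membranes, one from each cell, whereas a free edge has only one. The membranes lie much closer together than a light microscope can resolve, so their signals add into a single line up to about twice as bright. A smooth signal with a similar ratio across dyes, concentrations and microscopes is just what this geometry predicts.

Nothing needs adjusting. Your automated outlines match the hand tracing at both kinds of edge, and you take no intensities from this channel, so carry on with your counts and area measurements.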